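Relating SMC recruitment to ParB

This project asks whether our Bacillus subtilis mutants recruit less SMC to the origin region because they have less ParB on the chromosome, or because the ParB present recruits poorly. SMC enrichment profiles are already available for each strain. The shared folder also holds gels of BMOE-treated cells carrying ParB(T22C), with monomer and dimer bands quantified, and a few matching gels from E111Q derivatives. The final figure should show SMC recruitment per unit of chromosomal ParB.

The conclusion depends on the denominator, and neither set of gels can supply it. Obtain ParB occupancy before calculating any ratio.

1. Set aside the T22C dimer fractions. They report gate closure. With normal CTP hydrolysis, the dimer is barely detectable even when ParB is abundant around parS, apparently because much of that protein has an open gate. Dividing by a value near background would turn noise into large differences in recruitment efficiency.

2. Do not substitute the E111Q values. This protein accumulates as closed clamps off DNA, so its dimer overstates loading and could make recruitment look falsely inefficient. E78Q likewise closes largely without parS, and both mutations change the ParB profile.

3. Perform ParB ChIP-qPCR in the hydrolysis-proficient strains, under the conditions used for SMC. This measures association whatever the state of the gate. Prefer anti-ParB serum, because tags can reduce enrichment.

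4. Calculate recovery relative to input at every parS site, its flanks and a distant locus. Process a strain lacking parS alongside, so that nonspecific recovery is not counted as loading.

5. Obtain totals by ChIP-seq, ideally with a spike-in to put samples on a common scale. Draw windows around the entire observed enriched regions and integrate the background-subtracted signal. Peak heights would make a mutant that spreads farther appear to have less ParB.

6. Image the fraction of fluorescent ParB in foci. This provides an independent check, and any disagreement should be resolved before continuing.

7. Divide background-subtracted SMC signal by integrated ParB signal, with each expressed relative to the parent strain. Omit the ratio where ParB is indistinguishable from baseline, because it will be unstable.

If both signals fall together, reduced ParB association may explain the defect. If SMC falls while ParB holds steady, investigate recruitment itself. Both axes are relative, so the ratio is not a molecular stoichiometry.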